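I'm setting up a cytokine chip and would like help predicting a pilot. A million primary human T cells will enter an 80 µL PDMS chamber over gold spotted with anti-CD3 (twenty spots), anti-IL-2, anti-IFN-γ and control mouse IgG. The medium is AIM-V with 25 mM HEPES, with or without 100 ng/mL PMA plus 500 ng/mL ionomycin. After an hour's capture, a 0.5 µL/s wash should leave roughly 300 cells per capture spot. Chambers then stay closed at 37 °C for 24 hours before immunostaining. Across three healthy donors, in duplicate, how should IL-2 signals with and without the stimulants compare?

PMA plus ionomycin bypasses the receptor and drives strong IL-2 production within hours, whereas immobilized anti-CD3 without costimulation induces little in resting T cells.

Could a day in a closed chamber starve the cells? A million would strain 80 µL, but the wash leaves about 6,000, or roughly 75,000 per mL, far below ordinary culture density. PDMS admits oxygen, HEPES holds the pH, and T cells tolerate antibody tethering well, so viability should not limit the comparison.

Expect clearly stronger anti-IL-2 staining with the stimulants in all three donors, although its size will vary between them. Unstimulated chambers should give weak signals, near the mouse IgG background.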